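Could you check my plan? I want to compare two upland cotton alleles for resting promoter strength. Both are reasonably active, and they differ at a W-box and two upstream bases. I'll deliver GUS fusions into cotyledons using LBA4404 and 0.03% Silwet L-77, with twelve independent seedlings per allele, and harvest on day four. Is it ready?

Twelve independent seedlings should handle the usual concern about plant-to-plant scatter. My concern is that you disturb the tissue before measuring its resting state, and cells react to preparation. In chick retina, merely cutting a corner can start a wave that suppresses light responses, probably through slight injury.

Your injury is inoculation. W-boxes respond to wound and defence signals, so the allele with the intact motif may win only because it senses infection.

LBA4404 is the right start for weak signals in cotton cotyledons, giving roughly tenfold more GUS than GV3101 and fourfold more than EHA105. However, both it and Silwet raise wound-responsive transcription. Move both alleles to EHA105 with 0.01% Tween 20, and check the wound marker GhWRKY40 against untreated seedlings, since this compromise reduces stress without removing it.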